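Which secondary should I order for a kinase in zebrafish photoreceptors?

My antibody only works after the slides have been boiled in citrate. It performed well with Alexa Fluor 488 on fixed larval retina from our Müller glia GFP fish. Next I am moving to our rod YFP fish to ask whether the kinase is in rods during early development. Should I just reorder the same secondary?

Order a far-red one. Boiling may well have cleared your GFP, but YFP can survive it, and lithium borohydride bleaching too. With 488, rods could look positive while containing no kinase at all.

Let YFP mark the rods, and believe far-red staining only if omitting the primary removes it in that same line. Results differ among labs, so test yours by viewing unstained sections before and after boiling at your working exposure. Go back to 488 only if they end up as dark as a boiled non-transgenic sibling.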